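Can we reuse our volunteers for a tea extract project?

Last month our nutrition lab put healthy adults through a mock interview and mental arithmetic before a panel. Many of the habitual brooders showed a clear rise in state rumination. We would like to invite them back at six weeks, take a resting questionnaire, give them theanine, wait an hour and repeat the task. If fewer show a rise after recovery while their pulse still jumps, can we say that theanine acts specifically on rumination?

No, because repetition alone can produce that pattern. At a second exposure, reliable rumination increases over an early baseline can drop to a few percent while pulse, stress and negative mood still respond. Randomize new volunteers to theanine or placebo and stress each once.

Your waiting hour matters too. Rumination can drift down before the task, so a final score below baseline may conceal a rise and does not establish relief. Keep ratings after matched rests at the start and end, and add one immediately before the interview.

Against each baseline, calculate (post − pre) / (SD × √(2 × (1 − r))), where SD is the baseline standard deviation and r is scale reliability. Tally increases above 1.96, decreases below −1.96 and unchanged cases separately, expecting about 2.5% in each tail by chance. If anyone does return, hold the denominator constant and examine each visit and trait group before deciding that the response disappeared.

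The evidence comes from one laboratory and mostly young, healthy women, so pilot two untreated exposures before relying on returning volunteers.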